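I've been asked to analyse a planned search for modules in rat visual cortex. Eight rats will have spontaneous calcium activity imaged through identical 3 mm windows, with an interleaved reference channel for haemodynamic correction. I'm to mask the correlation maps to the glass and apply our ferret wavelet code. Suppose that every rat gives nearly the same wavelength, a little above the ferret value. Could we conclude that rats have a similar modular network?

Blood flow is the objection I'd expect first, and the reference channel is there to deal with it. I'm less comfortable about using a measurement of scale as evidence of existence. The code picks whichever wavelength fits best, however poorly. With no repeat to find, it can be steered by anything else in the image, including the frame that I impose. Low scatter would then only mean that I had imposed the same frame each time.

Here that frame is a 3 mm disc, eight times over. Widespread correlation would make each map a flat-topped island. With ferret masks, uniform maps come out slightly longer than true column spacing, probably because the wavelets catch the drop at the edge. I don't know what our discs will give, but the supposed result is just what I'd suspect from rats with no modules. We might announce a conserved network on the strength of a coverslip.

So a believable, repeatable wavelength won't be enough, because a columnless map can supply one. I'll fill each rat's mask with a constant correlation and run the code unchanged. If it subtracts the mean, I'll use a smooth, nonperiodic decay with matched noise instead. I'll test real against null values in pairs and report both, with a confidence interval on the difference. Unless they separate and I can see repeating patches, I'll write that modular spacing could not be established in this activity.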